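A hasty reader would conclude that streptomycin, which stops protein synthesis inside chloroplasts, cannot affect an enzyme made outside them. Yet treated leaves are slower to clear the protective pigment zeaxanthin, a job done by just such an enzyme. Possibly it responds to stalled photosystem repair. Being beyond a drug's direct reach does not guarantee being unaffected.

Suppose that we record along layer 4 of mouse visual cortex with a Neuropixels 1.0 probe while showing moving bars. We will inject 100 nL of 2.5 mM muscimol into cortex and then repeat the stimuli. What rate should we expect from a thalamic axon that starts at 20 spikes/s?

Answering "20" assumes that a distant origin protects it, although coupled processes can pass an inhibition along. The thalamic cell, like the enzyme, lies outside the target but is linked to it, here by cortical feedback. If its firing falls, we could mistake its axon for a local neuron.

Experience with this preparation suggests that it can fall to around 4 spikes/s, an 80% loss, though units vary widely and the route is unproven. Other labs' findings are mixed, so verify it:

1. Compare units only where cortical neurons are nearly silent, and look for leftover firing.
2. Average each candidate's raw waveform. Require a second peak lasting over 1 ms and spanning more than 10 channels.
3. Silence the visual thalamus with 100 nL of 100 µM tetrodotoxin. The leftover firing should disappear.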